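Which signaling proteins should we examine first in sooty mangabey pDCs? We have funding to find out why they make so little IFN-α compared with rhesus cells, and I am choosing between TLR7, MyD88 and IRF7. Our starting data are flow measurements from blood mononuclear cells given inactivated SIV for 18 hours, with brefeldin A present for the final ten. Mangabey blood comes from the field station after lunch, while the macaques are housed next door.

Hold off on choosing a protein, because these data do not yet show a signaling defect. Your brefeldin A goes in at hour 8. Both species induce IFN-α strongly by hour 2, but mangabey expression then declines while rhesus expression stays high. Cells that have finished secreting before the block will score negative despite an intact pathway. Moving the block to hour 2 is the main repair.

1. Isolate and stimulate cells straight after collection, with equal handling times for both species. Your transport delay may itself depress mangabey responses.
2. Incubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated SIV at 3 µg/mL. Set up unstimulated, microvesicle and 10 µM CL097 wells alongside.
4. Two hours later, add brefeldin A to 10 µg/mL.
5. Harvest at hour 18. Score IFN-α in live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.
6. From the same draw, run wells blocked at hours 4 and 8, and adopt a time that catches the shortest response. Blocking before hour 2 has not been validated.
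7. Collect RNA from wells without brefeldin A at hours 2, 4, 8 and 18. Fold induction equals reference-normalized IFN-α expression in stimulated cells divided by that in unstimulated cells.

Background should be under 2%, and CL097 should turn about half the pDCs positive in either species. With virus, expect around two thirds in rhesus and 40% in mangabeys, although individuals vary widely and some virus strains give less.

The kinetics rest on limited bulk-cell data, and the effects of block timing and transport are poorly documented. Step 6 tests the first, and holding part of a draw for a few hours tests the second.

If early mRNA is strong and staining recovers, spend the money on why the response ends sooner. If both stay weak in fresh cells with working controls, the sensing pathway becomes a reasonable target.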